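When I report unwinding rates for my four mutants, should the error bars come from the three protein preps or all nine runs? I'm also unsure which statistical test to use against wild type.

Use the three preps, so n = 3. Average the three runs within each prep, then report the mean and SD of those averages. Repeat runs only measure assay noise, so counting all nine overstates your precision.

For the test, use one-way ANOVA with Dunnett's comparisons against wild type, which corrects for having four mutants. I'd run it on log-transformed rates, since errors usually scale with the rate. If each set of preps was made and assayed alongside its own wild type, include batch as a blocking factor.

Plot the prep means as points, with individual runs faintly behind them, and give fold changes with 95% confidence intervals. With three preps, a nonsignificant result doesn't show that a mutant behaves like wild type.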